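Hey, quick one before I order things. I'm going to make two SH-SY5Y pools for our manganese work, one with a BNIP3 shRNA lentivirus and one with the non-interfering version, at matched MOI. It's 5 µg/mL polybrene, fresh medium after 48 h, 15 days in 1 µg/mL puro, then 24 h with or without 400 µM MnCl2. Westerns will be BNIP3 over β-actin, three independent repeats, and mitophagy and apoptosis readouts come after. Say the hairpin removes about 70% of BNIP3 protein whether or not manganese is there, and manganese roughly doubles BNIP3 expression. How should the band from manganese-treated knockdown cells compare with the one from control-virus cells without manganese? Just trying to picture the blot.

The arithmetic gives 0.3 × 2 = 0.6, so the manganese-treated knockdown band should be about 60% as strong as the untreated control-virus band.

BNIP3 is stress-responsive, so transduction and puromycin could conceivably shift its baseline. To alter your ratio, though, they would have to affect the pools differently. Both get the same MOI, polybrene and selection, and over two weeks for the acute stress to settle, so any remaining shift should be shared.

The simple estimate holds. After normalising to actin, picture untreated control at 1, control with manganese at 2, untreated knockdown at 0.3, and knockdown with manganese at 0.6, visibly fainter than the untreated control.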